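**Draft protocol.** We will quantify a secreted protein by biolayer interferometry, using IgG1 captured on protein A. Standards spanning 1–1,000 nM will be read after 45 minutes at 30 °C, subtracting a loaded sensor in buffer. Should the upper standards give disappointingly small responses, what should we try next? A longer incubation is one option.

**Comments.** The calibration assumes that a noncovalent layer survives every immersion equally well, but a hold adequate for preparation can fail afterwards. Never-dried molybdenum disulfide filter coatings can peel in water, probably from poor contact with their support.

Here, escaping antibody would depress the upper standards, imitating saturation or weak binding, and waiting longer could make matters worse. Some antibodies leave protein A faster when they bind antigen, so the buffer reference undercorrects even if it is steady. Try this first:

1. Dip equally loaded sensors into 1,000 nM antigen, unrelated protein and buffer.
2. Record past the plateau, for up to two hours.
3. Look for a raw trace falling faster than the reference only with antigen.
4. If you find one, couple the antibody covalently to amine-reactive sensors and repeat the standards.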